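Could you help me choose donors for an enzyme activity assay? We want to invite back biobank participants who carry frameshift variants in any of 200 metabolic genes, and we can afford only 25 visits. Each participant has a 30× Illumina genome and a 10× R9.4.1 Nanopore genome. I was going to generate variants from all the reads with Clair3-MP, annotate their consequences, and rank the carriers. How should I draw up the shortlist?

Your shortlist depends on indel accuracy, so build it from Illumina-only calls. At your depths, including Nanopore can make overall errors about three times as common, and indels fare worst. A handful of noisy reads gives contradictory repeat lengths that confuse even a suitably trained model. A spurious one-base deletion in a coding homopolymer then becomes a frameshift and a wasted visit, while a real carrier may be missed.

1. Check each donor's coverage, and use both platforms only where Illumina is under roughly 15×.
2. Test that choice, since it has not held uniformly across labs. Reduce a truth sample unused in training to your depths, and call the platforms singly and jointly. Use joint indels only if (1 − joint F1)/(1 − best single-platform F1) is below one, looking at repeats as well as the whole genome.
3. Annotate the chosen calls, and rank frameshifts by genotype quality and likely loss of function.
4. Flag genes in segmental duplications. Nanopore at about 30× can help there, but yours may not.
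5. Confirm each shortlisted variant with an independent assay before sending invitations.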